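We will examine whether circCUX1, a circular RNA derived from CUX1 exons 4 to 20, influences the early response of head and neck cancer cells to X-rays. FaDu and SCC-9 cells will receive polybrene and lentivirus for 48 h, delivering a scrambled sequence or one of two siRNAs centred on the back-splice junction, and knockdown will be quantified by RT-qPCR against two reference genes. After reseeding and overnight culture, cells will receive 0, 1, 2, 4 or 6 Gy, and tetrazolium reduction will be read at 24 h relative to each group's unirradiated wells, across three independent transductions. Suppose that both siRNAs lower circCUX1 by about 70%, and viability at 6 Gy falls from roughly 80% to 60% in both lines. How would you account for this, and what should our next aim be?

Because each group is normalised to its own unirradiated wells, a fall from 80% to 60% indicates a stronger response to radiation, beyond any simple difference in seeding or baseline viability. Polybrene and lentiviral exposure are shared with the scrambled control.

One possible alternative is silencing of linear CUX1, which contains the same exons and has its own role in DNA repair. However, the join between exon 20 and exon 4 is absent from the normal messenger. An siRNA centred there matches only about ten consecutive bases at either linear site, too few for efficient cleavage. Weak seed-mediated repression is possible, but both siRNAs would have to lower CUX1 substantially in both lines to explain the result. That is unlikely, and it can be checked in the existing cDNA with primers outside exons 4 to 20.

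The other consideration is what tetrazolium reduction measures. At 24 h it reflects cell number and metabolism, whereas much radiation-induced death follows later divisions. The extra 20-point loss could therefore represent early death, stronger arrest or lower metabolic activity per cell. Any of these is an altered early response, which is the question posed, although none guarantees lower long-term survival.

The likeliest account is that circCUX1 helps these cells withstand the early effects of X-rays, so that its depletion increases early death or growth arrest. Agreement between two siRNAs and two lines supports that reading. The next aim should be to establish how it protects them and whether the protection lasts. Cell counts, annexin V and caspase measurements, and cell-cycle profiles would separate death from arrest, while γH2AX clearance would test for impaired repair. Colony formation over the same doses would show whether the effect amounts to radiosensitisation, and rescue with an siRNA-resistant circle would secure the attribution before a search for binding partners.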